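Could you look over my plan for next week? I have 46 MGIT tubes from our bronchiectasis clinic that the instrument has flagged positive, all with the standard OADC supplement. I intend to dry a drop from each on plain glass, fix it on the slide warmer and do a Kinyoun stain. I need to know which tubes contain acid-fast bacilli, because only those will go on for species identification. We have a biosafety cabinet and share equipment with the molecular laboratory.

You would be relying on heat alone to hold broth on glass. Much of such a smear rinses away even with albumin present, so true positives could miss identification. Follow the heating with UV-C, which makes the albumin from your OADC an effective adhesive.

1. Spread 30–50 µL over a 1 cm circle and let it dry fully. You need no centrifugation or additive.
2. Heat at 65°C for 2 hours.
3. Irradiate the slides uncovered and face up in a crosslinker for 10 minutes at about 3.5 mW/cm². Failing that, give them at least 4 hours under the closed cabinet's germicidal lamp.
4. Stain normally, still treating them as infectious.

Lamps differ, so first try several times on one culture, in triplicate, with a paper-shielded partner for each slide. Count 100 fields at 1,000× on coded slides, and adopt the shortest time giving plentiful, well-stained rods.

Expect a redder background and more debris. Include uninoculated medium, since the false-positive rate is unknown. UV can fade acid-fast staining, so check sparse cultures separately.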